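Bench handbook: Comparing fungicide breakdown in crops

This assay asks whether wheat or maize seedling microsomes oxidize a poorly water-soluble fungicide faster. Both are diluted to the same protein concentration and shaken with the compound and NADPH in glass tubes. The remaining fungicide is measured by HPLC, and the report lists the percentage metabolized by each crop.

1. Give each crop its own replicated tubes without NADPH, and add a microsome-free blank. Non-metabolic losses can lie tens of percentage points apart under matched conditions, so one crop's control could generate the other's entire apparent activity.
2. Measure parent from time zero onward against the amount added, to catch immediate loss. Avoid plastic and keep extraction uniform.
3. For each crop, take 100 × (parent without NADPH − parent with NADPH) / starting parent. This isolates NADPH-dependent depletion, which is unresolved if it lies within scatter.
4. If background or scatter rivals depletion, quantify products against authentic standards, correcting for background and stock impurities. Their molar sum gives a minimum for conversion.
5. Compare rates only during linear product formation, since plateaus distort rankings.
6. If a crop lacks both its own control and product data, state recovery and leave metabolism undetermined. Even a tentative figure could be wholly artificial.

This caution rests on limited drug data, so check whether your plant preparations give equal recovery before sharing controls.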